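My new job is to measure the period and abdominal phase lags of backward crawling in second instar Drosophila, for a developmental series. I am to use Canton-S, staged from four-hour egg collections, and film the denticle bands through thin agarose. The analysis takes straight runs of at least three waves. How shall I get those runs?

What strikes me is that my unit of data is an unbroken series of a movement the animal may hardly use. With any such behaviour, I could accumulate plenty of isolated events and never have a series. Third instars reverse for under 1% of their time on agarose, mostly for a wave or two. If younger larvae do likewise, waiting will leave this stage blank. A poke is over immediately, and anything glued on may slide off wet cuticle.

In third instars, a lone filament of dental floss, knotted around the thorax and left on, brings out bouts of 3–10 backward waves. The limited evidence shows no difference in abdominal phase lags from the isolated nervous system. With no known mechanism, I can't assume that smaller animals will respond, or even tolerate it.

I'll pilot both stages together. I'll seat the loop ahead of the first abdominal denticle band, indent without cutting, wait 30 seconds and film for 1–2 minutes. If it slips or no bouts appear, I'll tighten slightly. If peristalsis stops, I'll tie a fresh larva more loosely. I'll commit only once second instars give straight runs of three waves or more.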